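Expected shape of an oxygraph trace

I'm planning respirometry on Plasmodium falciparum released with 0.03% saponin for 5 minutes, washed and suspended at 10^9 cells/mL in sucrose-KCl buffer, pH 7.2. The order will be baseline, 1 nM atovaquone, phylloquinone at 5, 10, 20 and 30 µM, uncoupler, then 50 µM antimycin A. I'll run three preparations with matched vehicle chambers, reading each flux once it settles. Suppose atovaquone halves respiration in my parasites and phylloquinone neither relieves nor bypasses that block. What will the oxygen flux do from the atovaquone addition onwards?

Atovaquone inhibits complex III, so respiration will settle at a lower rate. Could phylloquinone then consume oxygen itself and imitate recovery? It would need continual reduction followed by autoxidation. You are adding the oxidised form to washed cells in a buffer with no listed chemical reductant, and its long phytyl tail keeps it in membranes, making it a poor redox cycler compared with menadione. Substantial reduction by the respiratory dehydrogenases, with electrons passed on to oxygen, would be the bypass you have assumed absent. Injections may briefly disturb the signal, but the vehicle chambers share that and you read settled fluxes.

An uncoupler removes the proton gradient but cannot release inhibited complex III, whereas antimycin A will block the complexes that remain active.

Expect the flux to fall to about 50% of baseline and stay there through 5, 10, 20 and 30 µM phylloquinone, tracking the vehicle chambers. It should rise little, if at all, with uncoupler, then drop to a low residual level after antimycin A.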